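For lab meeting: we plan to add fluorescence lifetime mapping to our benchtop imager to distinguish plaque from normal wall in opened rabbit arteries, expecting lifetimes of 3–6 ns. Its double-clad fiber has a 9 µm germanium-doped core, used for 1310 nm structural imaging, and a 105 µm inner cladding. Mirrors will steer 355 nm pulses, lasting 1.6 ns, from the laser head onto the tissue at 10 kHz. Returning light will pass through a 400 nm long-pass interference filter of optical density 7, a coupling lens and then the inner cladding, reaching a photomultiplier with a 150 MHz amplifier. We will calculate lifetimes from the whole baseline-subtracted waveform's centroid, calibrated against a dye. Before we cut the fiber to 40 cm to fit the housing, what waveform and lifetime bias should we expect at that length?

Centroid analysis works because mean delays add under convolution. It assumes that the record contains only the complete fluorescence decay, and that dye and tissue share the same instrument delay.

Germanium-doped silica luminesces under ultraviolet light, which could add a slow background when one fiber both delivers and collects. Here, however, excitation travels by mirrors, and the filter attenuates returning 355 nm light ten-million-fold before the fiber. Appreciable core luminescence is therefore implausible.

A short fiber could hide echoes within the decay. Transit takes 0.40 m × 1.47 ÷ 0.30 m/ns ≈ 2 ns, so an echo arrives 2 × 2 = 4 ns late. Two 4% end reflections give 0.04 × 0.04 = 0.0016 of the signal, shifting the centroid by only 0.0016 × 4 ≈ 0.006 ns, which calibration removes.

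Modal spread, assuming a numerical aperture of 0.2, is about 2 ns × 0.2² ÷ (2 × 1.47²) ≈ 0.02 ns. A group index difference of 0.02 between dye and tissue emission adds 0.40 × 0.02 ÷ 0.30 ≈ 0.03 ns. Shortening reduces both.

The amplifier's rise time is about 0.35 ÷ 150 MHz ≈ 2.3 ns, giving a response roughly √(1.6² + 2.3²) ≈ 2.8 ns wide before photomultiplier broadening. Its delay also cancels against the dye.

Long fibers can also delay the signal past electrical pickup from laser firing. Nothing stated indicates such pickup, and any repeatable component would subtract with a laser-running baseline.

Cutting to 40 cm is therefore sound. The expected waveform is a single pulse rising over roughly 2–3 ns and decaying with the tissue's 3–6 ns lifetime, without a visible echo or fiber tail. With fairly high confidence, fiber-related bias should be below about 0.1 ns. The one precaution is to integrate for about 50 ns after the pulse, since truncating the tail would shorten the longest lifetimes.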